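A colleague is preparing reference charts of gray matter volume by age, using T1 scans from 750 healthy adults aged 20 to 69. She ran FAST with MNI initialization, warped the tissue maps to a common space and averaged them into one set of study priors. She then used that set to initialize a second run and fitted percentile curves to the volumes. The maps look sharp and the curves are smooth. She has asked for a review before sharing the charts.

The volumes should be recomputed before the charts go out. MNI initialization can make FAST assign too much tissue to white matter and too little to gray. Because all the scans had the same start, their average carries some of that bias into the second run. Sharp maps cannot rule this out, and the percentiles could all be displaced. One set of priors also suits some ages better than others.

1. Divide the participants into five- or ten-year bands, choosing decades if the narrower bands would be sparse.
2. Segment every bias-corrected, extracted brain in native space without priors. This is the essential repair. Save the partial volume maps and look for recurring mistakes, such as lesions classed as gray matter.
3. Within each band, scale the scans to a common gray matter intensity, align them rigidly to MNI to preserve size, and average. Alternate nonlinear registration and averaging at progressively finer scales until the root mean square difference between successive templates levels off.
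4. Send each person's partial volume maps through their final transform, and average each tissue separately.
5. Register the band's priors to each member and segment again, giving the priors with `-A` and the transform with `-a`. Include `-P`, which her second run lacked, so that they also shape the final classification.

Before refitting the curves, test held-out scans against manual labels. Calculate Dice as 2|A∩B|/(|A|+|B|) for automatic mask A and manual mask B, along with signed volume differences. Do this separately for gray and white matter, with prior-free and MNI-seeded runs as baselines. She can expect to beat the prior-free baseline for gray matter, though perhaps not for white. Without manual labels, differences between runs reveal only sensitivity to the priors.

Direct evidence in older adults is sparse, so the check should include her oldest participants. Extending the work to patients or other software would require separate validation.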